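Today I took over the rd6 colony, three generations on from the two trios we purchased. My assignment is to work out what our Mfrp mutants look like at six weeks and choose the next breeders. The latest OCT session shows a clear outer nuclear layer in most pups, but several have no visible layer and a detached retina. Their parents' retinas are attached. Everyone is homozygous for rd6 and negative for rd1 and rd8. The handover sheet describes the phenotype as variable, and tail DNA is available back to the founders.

I shouldn't accept "variable" yet. Rd6 alone leaves the outer nuclear layer in place at six weeks, and severely affected pups from milder parents suggest a hidden recessive. My first check is Pde6b rd10, which can come in with bought rd6 animals and produces this picture in homozygotes. Being rd1-negative is no protection, since that assay examines exon 7.

I'll amplify exon 13 from founders, current breeders and scanned pups, then read c.1678C>T by Sanger sequencing. If I'm right, the coding strand will show only T in the severe pups and both C and T in their parents. Choosing healthy-looking siblings would keep the problem going, because about two-thirds of them would be carriers. I'll breed from C-only animals and describe the phenotype from their litters, with OCT at four and six weeks to expose anything else.

This explanation has been documented in only one colony, and appearance can point to the wrong gene. If the genotypes don't track the damage, I'll sequence affected and unaffected relatives' whole genomes at around 30-fold coverage, filter under both recessive and dominant inheritance, and test the coding candidates in more mice.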